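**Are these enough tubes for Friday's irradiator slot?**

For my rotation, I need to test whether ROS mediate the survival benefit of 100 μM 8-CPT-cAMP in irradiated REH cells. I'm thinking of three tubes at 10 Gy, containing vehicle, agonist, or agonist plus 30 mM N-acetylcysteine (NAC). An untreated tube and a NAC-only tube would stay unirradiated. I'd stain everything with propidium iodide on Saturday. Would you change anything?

**Best answer:** Yes, swap NAC for 100 μM ascorbate. Your two compounds are lethal together in REH cells, and somewhere between a third and most of that tube would be dead by Saturday without ever entering the irradiator. The NAC-only control would miss this, leaving you thinking you had blocked protection. Ascorbate does not cause that killing.

You need eight viability tubes: vehicle, agonist, ascorbate and both, each with and without radiation. The unirradiated tube with both is your toxicity control. Start at 4 × 10⁵ cells/mL, allow an hour with ascorbate, add agonist, and irradiate after another 45 minutes.

Whether ascorbate suppresses ROS under this treatment is unsettled, so take samples for CellROX Green two hours after irradiation. Cells given 25–50 μM hydrogen peroxide for 30 minutes make the positive control.

On Saturday, compute 1 − (irradiated viability / unirradiated viability) for each pair, then the proportion by which agonist cuts it, with and without ascorbate. If ROS stayed level, try another compatible scavenger. If only ROS fell, report evidence against dependence. If protection fell too, book a confirmation run with a second scavenger.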